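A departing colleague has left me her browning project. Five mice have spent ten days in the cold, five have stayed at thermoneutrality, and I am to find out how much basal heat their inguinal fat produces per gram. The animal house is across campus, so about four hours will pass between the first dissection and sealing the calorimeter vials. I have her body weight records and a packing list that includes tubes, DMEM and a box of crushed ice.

I am swapping the ice for a portable 37 °C incubator. Cooling is meant to stop rundown, yet inguinal explants kept warm and fed give about as much heat as fresh ones for up to six hours. On ice they end up giving less, even in DMEM, and I cannot trust a short rewarming to reverse that.

My tubes will contain prewarmed high-glucose DMEM plus 1% bovine serum albumin, stabilized glutamine and HEPES. Pieces of 40–175 mg will go straight in. I will take the housing groups in turn and sample one fixed part of the pad, since regions differ after cold exposure.

Back at the instrument, I will weigh everything and match total fills, so a 90 mg piece gets 110 µL of medium to make 200 µL. Following roughly 45 minutes of settling, I will compare heat per gram, minus blanks, before the cumulative curves level off.

Small losses during warm transport have not been ruled out. In a rehearsal, I will measure transported tissue against matched, just-harvested tissue and inspect the basal ratio and its confidence interval. Drug responsiveness would not reveal a lowered baseline.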